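It is easy to read a tray of brown Legiolert wells as heavy Legionella contamination. However, other water bacteria can brown the wells too. One outlet may give false positives while another gives true ones, so confirming the test at one location does not validate it everywhere.

Likewise, the NG2 stain used to count dividing myelin-cell precursors also marks dividing immune cells, especially numerous in irradiated brain. Two blinded counters can agree and both be wrong. In both examples, an unintended contributor varies between the conditions being compared.

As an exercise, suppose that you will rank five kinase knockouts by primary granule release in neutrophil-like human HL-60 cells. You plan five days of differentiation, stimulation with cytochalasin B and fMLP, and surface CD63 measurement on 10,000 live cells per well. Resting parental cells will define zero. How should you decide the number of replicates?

The solution begins with what is being replicated: one indicator with several possible origins. Repetition reduces scatter but preserves any contribution from the wrong origin. Here the knockouts are the different outlets or brains, and other CD63-carrying vesicles are the possible intruders. More replicates could make you confident that a strong block is weak.

In mouse neutrophils, a complete block of myeloperoxidase (MPO) release can leave about half the CD63 signal, probably from such vesicles, and the disagreement is pathway-dependent. Kinase disruption can separately lower resting CD63, exaggerating inhibition against a shared zero. This narrow evidence justifies checking HL-60 cells without establishing how they behave.

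Base replication on released cargo. Pilot an MPO ELISA on supernatants, allowing for a rise that may be only twofold, and use its variability to choose the number of independent experiments, with three as the minimum. Each needs twelve conditions, namely all six lines with and without stimulus. Subtract each line's own baseline, check whether CD63 tracks MPO, and rank on MPO.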